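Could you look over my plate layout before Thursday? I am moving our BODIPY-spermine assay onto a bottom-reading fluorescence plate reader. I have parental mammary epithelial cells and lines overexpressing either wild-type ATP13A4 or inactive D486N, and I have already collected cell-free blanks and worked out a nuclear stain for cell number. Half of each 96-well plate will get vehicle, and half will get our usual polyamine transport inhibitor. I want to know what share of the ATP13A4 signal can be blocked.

Give the blocked wells 10 µM methylglyoxal bis(guanylhydrazone), known as MGBG, for 30 minutes before the probe goes in. This spermidine analog competes for uptake, and choosing it matters more than the layout. If your usual inhibitor is benzyl viologen, those wells could read the same as vehicle. It can curb one line's native uptake without touching the uptake that ATP13A4 overexpression produces in another.

Next, load all three lines with 1 µM BODIPY-spermine for two hours, using heat-inactivated serum and no aminoguanidine. Wash, read, subtract background and normalize to cell number. Check viability too, because overexpressers are unusually sensitive to MGBG, and on a plate reader lost cells look like inhibition.

Calculate the gap between wild type and D486N under each treatment. The share blocked is 1 − (gap with drug)/(gap with vehicle), and it may fall short of one.

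Keep a few benzyl viologen wells for each line on the first plate. This advice rests on one overexpression background, and those wells will show whether it holds for yours.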